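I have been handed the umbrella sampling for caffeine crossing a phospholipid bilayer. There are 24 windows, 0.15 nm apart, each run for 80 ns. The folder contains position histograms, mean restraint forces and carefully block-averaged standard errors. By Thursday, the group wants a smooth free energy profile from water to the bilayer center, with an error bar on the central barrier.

A Gaussian process can fit the histogram free energies and slopes together. My instinct is to enter the block variances as its noise, but that would claim that sampling explains every residual. Kernel mismatch, binning error and unmodeled correlations contribute too. Denied room for them, the fit can shrink its length scale to chase them and spoil the barrier. Longer runs would only make those variances smaller. So I will learn two noise levels along with the kernel: σf for all histogram values and σd for all mean forces.

First, I build the joint value and derivative covariance K from k = w² exp[−(x−x′)²/(2ℓ²)], and set C = K + blockdiag(σf²I, σd²I), plus tiny jitter. The logarithms of ℓ, w, σf and σd get broad normal priors, scaled to my spacing, energies and forces. These must allow noise well above the block errors.

Each window has an unknown offset, which I marginalize with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H marks each histogram value's window and is zero for forces. For observations y, my target is the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], plus the log priors.

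Next, I run the No-U-Turn sampler with four dispersed chains, 500 warmup steps and 1,000 draws, requiring R̂ below 1.01 and effective sample sizes above 200. I average the predicted profiles over draws. Their total covariance is the average conditional covariance plus the covariance of the conditional means.

Before Thursday, I will look for multiple modes or ℓ far below 0.15 nm, and compare the inferred noise with the block errors, expecting it to be larger. I will also check that fewer windows and shorter runs widen the band, and compare with a weighted histogram profile where sampling is good. My slide should say that the error bar may still be too small.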